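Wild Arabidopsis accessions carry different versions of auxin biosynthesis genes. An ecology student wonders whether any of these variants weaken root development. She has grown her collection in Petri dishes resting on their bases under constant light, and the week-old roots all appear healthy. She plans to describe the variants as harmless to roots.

**Does healthy growth settle the matter?** No. Horizontal, illuminated plates can conceal weak auxin deficiency, even in wei8/taa1.

**What should she do instead?** She should keep plates vertical for three dark days followed by four continuously lit days, then score root direction and meristem integrity. Grown this way, wei8 shows strong gravitropic defects and meristem degeneration, resembling wei8 tar2.

**Will her accessions respond likewise?** That is uncertain, because the evidence centers on one mutant. She should include wei8 and its wild type, and interpret nothing until they clearly differ.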